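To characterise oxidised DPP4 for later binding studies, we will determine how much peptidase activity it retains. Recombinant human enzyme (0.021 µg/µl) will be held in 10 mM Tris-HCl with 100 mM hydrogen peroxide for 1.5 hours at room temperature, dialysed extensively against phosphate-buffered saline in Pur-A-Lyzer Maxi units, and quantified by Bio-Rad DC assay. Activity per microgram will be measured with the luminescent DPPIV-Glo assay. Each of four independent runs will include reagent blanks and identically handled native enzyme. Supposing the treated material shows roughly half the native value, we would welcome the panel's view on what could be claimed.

The comparison is well controlled. Native enzyme shares the incubation and dialysis, and measuring protein afterwards accounts for differences in recovery. At about 21 µg/ml, that measurement calls for the DC assay's low-concentration format.

The main question is whether leftover peroxide could suppress the luciferase readout or disturb the protein assay, mimicking a loss of specific activity. That would require appreciable carryover, but peroxide is tiny and crosses the membrane readily. As a rough estimate, three hundredfold exchanges taken to equilibrium would reduce 100 mM to 0.1 µM, before further dilution for the activity assay. Carryover is therefore not a credible cause of a twofold difference.

The measurement is a population average, so it does not distinguish uniformly slowed enzyme from a mixture of active and inactive molecules. If the four runs agree, the authors can claim that treatment with 100 mM hydrogen peroxide for 1.5 hours leaves DPP4 with roughly half its native specific activity towards this substrate, and that the loss persists after the oxidant is removed.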